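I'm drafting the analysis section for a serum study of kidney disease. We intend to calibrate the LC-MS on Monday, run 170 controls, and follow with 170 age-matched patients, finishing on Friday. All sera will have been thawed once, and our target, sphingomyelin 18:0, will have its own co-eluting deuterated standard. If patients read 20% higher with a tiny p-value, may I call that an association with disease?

Your groups will be measured at different times, with only a shared denominator to make them comparable. A ratio can climb because its two parts have changed their relationship, while the quantity you care about stays put. On Western blots, some inhibitors deplete total AKT kinase, so the phosphorylated-to-total ratio overstates any gain in the phosphorylated form.

Your deuterated standard is being trusted as total AKT is, although your hazard comes from elapsed time. Should the calibration slope be 20% higher late in the week, patients would read 20% high with identical serum. The p-value cannot distinguish disease from weekday, so you couldn't claim the association.

Sphingolipid response ratios can shift over several days even with a perfectly matched label. Why is unknown, and yours might move either way. Mix patients and controls at random, run a complete curve with each plate, and calculate every sample from the acceptable curve closest in time. Spread about six aliquots of pooled serum through each plate, and check that their corrected values stay level from Monday to Friday. For any early-versus-late difference lacking that support, remeasure the samples in interleaved replicates beside a fresh curve.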